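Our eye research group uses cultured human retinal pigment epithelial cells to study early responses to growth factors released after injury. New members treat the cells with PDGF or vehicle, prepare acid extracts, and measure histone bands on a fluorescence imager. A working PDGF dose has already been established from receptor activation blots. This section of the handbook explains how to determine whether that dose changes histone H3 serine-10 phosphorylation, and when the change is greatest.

1. **Make anti-H3K9me2S10ph the main probe, and run conventional anti-H3S10ph beside it.** PDGF can raise phosphorylation on tails that also carry dimethylated lysine 9. Many conventional antibodies cannot bind those tails and may miss the response, even after passing positive control and phosphatase tests.

2. **Test specificity first.** Dot nitrocellulose with 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph tail peptides. Add phosphorylated K9me3 and acetylated versions if available. Accept the dual-mark antibody only if it binds its target alone. A duplicate membrane reveals what the conventional antibody misses.

3. **Withdraw serum for about 24 hours.** Verify that treated and control cell cycle profiles agree, because dividing cells carry abundant dual mark.

4. **Collect a time course around 30 minutes, with matched vehicles.** That is the peak for EGF in fibroblasts, but PDGF timing here may differ.

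5. **Prepare parallel blots for both marks and total H3.** Block in BSA and find each antibody's linear range by dilution, since the dual mark is scarce. H3K9me2 loss is no substitute, because so little of that large pool becomes phosphorylated.

6. **Calculate each mark separately.** Fold change is (mark/total H3) divided by the mean of that ratio in vehicle samples. Intensities from different antibodies cannot be added or compared. Set replication from pilot scatter, allowing for perhaps ten to twenty samples per condition.

7. **Test the pathway.** Pretreat with 5 µM SB747651A for two hours, which should prevent an MSK-dependent rise. If these cells behave like fibroblasts, knocking down MSK2 will also prevent it, while knocking down MSK1 will not. Resolve ambiguous blots by mass spectrometry.

8. **Inspect both marks before reporting no change.** Evidence that only the dual form rises is limited to fibroblasts, and laboratories disagree, so establish the pattern in your cultures. Bulk blots can also overlook changes at individual promoters.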